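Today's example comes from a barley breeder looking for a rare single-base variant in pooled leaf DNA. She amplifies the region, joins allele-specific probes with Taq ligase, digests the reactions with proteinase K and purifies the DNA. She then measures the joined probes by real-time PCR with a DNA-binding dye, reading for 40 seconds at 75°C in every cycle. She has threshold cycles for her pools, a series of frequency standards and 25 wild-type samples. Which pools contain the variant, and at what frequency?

A hasty verdict would blame that 40-second read for false ligation and send her off to repeat a usable experiment.

Remember when that worry applies. In dye-based real-time ligase chain reaction, active ligase and free probes share the tube during every read. The enzyme appears to join some probes even 5–10°C above their predicted melting temperatures, and those false products amplify. There you would keep the read as short as is reliable and give one probe on each strand a lower melting temperature.

But she digested her ligase and purified the DNA before any fluorescence was read. Nothing in her PCR can ligate probes, so she can keep her program and analyse the data as usual.

First, inspect the melt curves to confirm that the signal comes from the expected product and that it remains double-stranded at 75°C.

Second, fit the standards' threshold cycles to Ct = a + b × log10(frequency). The slope will be negative, because more variant means an earlier crossing.

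Third, calculate the mean, m, and standard deviation, s, of the wild-type threshold cycles. She still needs these controls, because the original ligation can make mistakes of its own.

Fourth, calculate 10^((m − k × s − a)/b). Setting k to 3 gives the detection limit, and setting it to 10 gives the quantification limit.

Fifth, take known genomic mixtures through the whole procedure and regress estimated on true log frequency. She wants a slope near one and an intercept near zero.

Finally, convert each pool's result using frequency = 10^((Ct − a)/b). Pools above the quantification limit get a number, provided they lie within the standards' range. Pools between the limits are reported as detected but not quantifiable. The rest are reported as not detected, with the limit stated.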